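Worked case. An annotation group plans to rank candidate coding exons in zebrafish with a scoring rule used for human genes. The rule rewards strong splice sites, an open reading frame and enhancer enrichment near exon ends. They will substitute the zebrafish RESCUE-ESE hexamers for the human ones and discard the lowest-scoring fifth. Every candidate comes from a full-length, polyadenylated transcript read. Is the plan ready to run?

Exons invented by misassembling short reads would be the usual concern, but full-length reads remove that assembly step.

The substitution matters more. An inferred reference is being replaced with a local version on the assumption that both detect the same thing. If the new reference has different errors, sound specimens can fail a rule that used to recognise them. Here the zebrafish hexamers will probably understate or reverse enrichment at the ends of real exons, so some could be discarded.

Being derived from zebrafish does not qualify the list. Most of its members are rich in C and poor in A, the opposite of many verified enhancers, and it favours amino acids that become rarer towards boundaries. Zebrafish boundaries themselves follow the mammalian pattern closely.

The plan therefore needs a preliminary test. The group should compare each candidate list's base composition with coding sequence and verified enhancers. Using established zebrafish exons, they should calculate amino acid frequency slopes over codons 2 to 34 and rank-correlate them with representation in the list. The human list and the shared motifs are unproven in fish, so either should enter the rule only if that correlation is negative.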